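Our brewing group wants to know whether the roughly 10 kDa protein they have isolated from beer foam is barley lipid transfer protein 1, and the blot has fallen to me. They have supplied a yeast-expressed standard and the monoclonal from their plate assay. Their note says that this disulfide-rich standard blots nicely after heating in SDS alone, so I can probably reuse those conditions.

Those conditions are proven only for the standard. Natural protein can behave differently: roasted-peanut Ara h 2 can escape monoclonal 1C4 until reduced, although recombinant versions appear either way. Whether barley does this is an open question, and the plate assay and disulfide count can't answer it.

So the foam isolate and standard each get two SDS aliquots, one containing 75 mM DTT and one lacking it. After ten minutes at 95 °C, I'll blot 2 µg of each in well-separated lanes and stain a matching gel. The foam lanes decide which buffer we adopt, and an unreduced blank alone won't count as absence.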